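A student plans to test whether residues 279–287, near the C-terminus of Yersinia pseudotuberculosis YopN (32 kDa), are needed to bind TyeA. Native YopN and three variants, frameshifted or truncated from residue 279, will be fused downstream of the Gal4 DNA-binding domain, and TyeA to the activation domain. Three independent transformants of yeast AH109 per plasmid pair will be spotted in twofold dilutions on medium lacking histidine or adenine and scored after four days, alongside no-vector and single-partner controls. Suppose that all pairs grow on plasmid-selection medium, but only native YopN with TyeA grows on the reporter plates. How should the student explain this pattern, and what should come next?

Let's start with what the plates tell us. Growth on plasmid selection shows that the yeast carry both plasmids and are viable. The native pair activates the reporters while single partners do not, so we can detect this interaction without autoactivation.

Could the variants simply be missing? Plasmid selection says nothing about protein levels, and a frameshifted tail can promote degradation. But we have changed only the last fifteen or so residues, leaving the DNA-binding domain and about 95% of YopN intact. All three variants, including the simple truncation, would have to fall low enough to silence even the sensitive histidine reporter. That is possible, but less likely than losing a contact in the C-terminal region, where TyeA binds.

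We also have to ask how finely we have mapped it. Truncation removes everything downstream, and frameshifts add foreign sequence, so we cannot yet separate direct contacts from support for a neighbouring helix.

Our best explanation is that the segment beginning at residue 279 is needed for detectable TyeA binding. Next, we should confirm comparable full-length fusions with an anti-Gal4 immunoblot, then test single substitutions across 279–287 and verify the important ones by pull-down or bacterial two-hybrid assay.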